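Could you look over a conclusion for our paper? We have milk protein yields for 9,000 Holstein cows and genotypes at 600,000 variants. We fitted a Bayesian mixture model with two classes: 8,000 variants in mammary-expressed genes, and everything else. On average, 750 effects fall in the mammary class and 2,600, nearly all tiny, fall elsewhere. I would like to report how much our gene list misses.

Those counts alone cannot tell you. Models such as BayesRC can credit small effects to linked outside variants even when your list holds every causal variant. This leakage can involve hundreds or thousands of effects, so calibrate it.

Simulate phenotypes on your cows' genotypes, matching heritability, sample size and classes. Put all causal variants inside the mammary class, then move increasing fractions outside, refitting replicates. Report every scenario reproducing your counts by class and effect size. If the all-inside scenario does, the counts establish neither missed signal nor a complete list.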